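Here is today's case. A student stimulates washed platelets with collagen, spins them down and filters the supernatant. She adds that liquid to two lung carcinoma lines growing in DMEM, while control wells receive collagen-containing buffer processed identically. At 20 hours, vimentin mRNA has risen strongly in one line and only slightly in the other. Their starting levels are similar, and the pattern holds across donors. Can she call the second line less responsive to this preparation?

Compare each line with its own matched control, just as you normally would. Subtract the reference gene's Ct from the vimentin Ct, subtract the control's difference from the treated sample's difference, and raise two to the negative of that number. That gives you the fold induction.

Now, some of you will be wondering about the calcium in DMEM. When does that matter? It matters when you add intact washed platelets and rely on the tumor cells to trigger them. Calcium can weaken that response, probably because the platelets activate on the way. There, you would titrate EGTA just before adding them.

But look at what went into her wells. It was filtered supernatant. The platelets had already released their contents and been removed, so nothing remains that could activate too soon. She has no reason to add a chelator, which could disturb attachment.

So keep the medium as it is, and compare the lines' log fold changes, paired by donor. With similar baselines and a consistent difference, she can report that the second line shows a weaker vimentin response to platelet releasate.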